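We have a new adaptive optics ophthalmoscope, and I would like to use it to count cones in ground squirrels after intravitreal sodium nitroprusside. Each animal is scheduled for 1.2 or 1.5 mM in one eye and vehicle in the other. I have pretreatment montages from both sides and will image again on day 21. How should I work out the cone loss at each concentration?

Most people would divide by the vehicle eye's cone density. However, these doses can damage that eye as well, and equal losses would look like no effect.

Before injecting, randomize some squirrels to vehicle in both eyes. At registered locations, calculate each eye's loss as 1 − day 21 density/pretreatment density. Subtract the vehicle-only group's mean loss from each dose's mean, counting each animal once. Analyze the dosed squirrels' opposite eyes the same way, as a second outcome. Evidence for this injury is sparse, so that comparison is your own check.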